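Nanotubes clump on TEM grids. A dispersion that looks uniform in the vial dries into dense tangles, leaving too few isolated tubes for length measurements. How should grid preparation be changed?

Dilute the dispersion and remove the liquid before it can dry on the grid. Most tangles form as the shrinking droplet sweeps tubes together, so you want them to stick to the film first.

Use continuous carbon film, since short tubes fall through lacey supports. For aqueous samples, glow discharge it for 20 to 30 seconds just before use. Prepare roughly 1, 3 and 10 µg/mL dispersions, which will look colourless to faintly grey. Apply 3 to 5 µL, wait a minute, and wick it away from the edge with filter paper. If there is surfactant, dilute with the same surfactant solution to keep the tubes stable, then touch the loaded grid to two or three drops of water and blot again.

Screen the grids at low magnification and adjust according to what you see:

- Rings or crowded patches suggest poor wetting or too much liquid left behind, so repeat the glow discharge and blot more completely.
- Nearly empty grids need better adhesion. For oxidised or other negatively charged tubes, pretreat the film with 0.01% poly-L-lysine for a minute and rinse it.
- Tangles that persist at every dilution were probably already in the vial, as a uniform appearance doesn't rule out bundles. Bath sonicate for a few minutes and deposit immediately, or try 1% sodium deoxycholate for unfunctionalised tubes.

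Without a glow discharger, try a dilute dispersion in isopropanol or ethanol, with the grid resting on filter paper. This works best for oxidised multiwalled tubes. If grids remain troublesome, deposit onto aminosilane-treated mica for AFM or silicon for SEM, where the larger field also suits tubes several microns long.

Keep sonication brief and consistent because it shortens tubes, and avoid hard centrifugation, which can remove the longer ones. Measure 200 to 300 tubes with both ends visible across several grid squares, and note how many you reject, since long tubes are the likeliest to be tangled or to leave the frame.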